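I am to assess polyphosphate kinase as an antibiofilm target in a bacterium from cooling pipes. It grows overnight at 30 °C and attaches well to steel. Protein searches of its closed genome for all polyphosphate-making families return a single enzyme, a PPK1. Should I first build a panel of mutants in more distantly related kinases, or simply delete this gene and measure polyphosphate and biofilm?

Judging a target from one knockout can mislead when another copy survives and controls the phenotype while adding little product. In Acinetobacter baumannii, PPK1B loss can lower polyphosphate and spare biofilm, while PPK1A loss can do the reverse. The cause is unknown and labs' results are mixed, so it is something to check for in each organism.

Here that check is the genome search, which went by protein similarity and covered the other families too. It leaves no second enzyme for me to overlook.

I'll make the single deletion and compare it with the passage-matched parent, complementing any defect as usual. If polyphosphate falls and biofilm holds, I can count that against this target under our conditions, without building the panel.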